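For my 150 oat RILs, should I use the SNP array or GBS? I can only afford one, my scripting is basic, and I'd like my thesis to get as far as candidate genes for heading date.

Go with the array. You'll get clean calls with little scripting, and markers that tie directly to the oat consensus map and published heading date QTL. With 150 RILs, recombination and phenotyping will limit resolution more than marker number, so GBS would mostly add missing data and the work of separating three subgenomes.

Ask which array version is offered and whether your parents have already been typed. Around 1,000 well-spread polymorphic markers is plenty. I'd only choose GBS if the parents are poorly covered, as exotic material can be, and the provider does the SNP calling.

Include both parents in duplicate, build the map in ASMap and scan in R/qtl with 1,000 permutations. Score heading every two days in at least two environments, with two replicates each. Then BLAST the flanking marker sequences against OT3098 or Sang on GrainGenes, checking that neighbouring markers land together, because oat has large translocations and inversions.

Expect intervals containing hundreds of genes. Fortunately, heading date has strong known candidates, including the FT/Vrn3, Vrn1 and CO families, so a defensible shortlist is realistic for a thesis. Sanger sequencing the best two or three in your parents with subgenome-specific primers would strengthen it. If only one parent amplifies, check the unfiltered calls for neighbouring markers failing together in the other parent and the same RILs. That suggests a lost segment, even if a few markers inside it call cleanly, as they may be reading another subgenome. Keep seed from any RIL still heterozygous at a peak, as that gives you a quick route to near-isogenic lines.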